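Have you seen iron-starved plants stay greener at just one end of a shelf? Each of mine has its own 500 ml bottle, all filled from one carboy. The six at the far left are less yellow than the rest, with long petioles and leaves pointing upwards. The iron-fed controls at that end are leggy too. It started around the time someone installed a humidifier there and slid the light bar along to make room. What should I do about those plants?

Leave those six out of the main comparison, along with the controls at that end, because they are almost certainly getting less light. Long petioles and raised leaves are a typical shade response, and the leggy controls show that it goes with position. Dim light keeps iron-starved plants greener because they grow more slowly, need less iron and suffer less light damage. Stray iron is unlikely with one carboy, and wouldn't explain the shape.

Before moving anything, photograph the shelf, label the bottles by position and measure the light at leaf height all along it. A PAR meter is best, but a phone lux app will do for comparing positions. Aim for every bottle to be within about 10% of the average, typically 100 to 150 µmol per square metre per second for Arabidopsis. Use the readings to decide which plants to exclude, since the neighbours may be partly affected too.

If the light turns out to be even, leave a thermometer at each end for a day with the humidifier running. A few degrees of extra warmth gives much the same shape, so a warm-mist unit is the next suspect.

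Then slide the bar back and move the humidifier to where its mist can't reach the plants. If it has to stay, add a second bar or use only the evenly lit stretch. The six will probably yellow in their new growth once the light is restored, but their different history means I wouldn't pool them for RNA, chlorophyll or iron measurements. You can report them separately with their own controls, and start a replacement batch with fresh controls if that leaves you short.

For the next run, place starved and fed bottles in neighbouring pairs and move the pairs to new positions every two or three days. Mark the bar's proper position with tape, so you'll notice if it gets moved again.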